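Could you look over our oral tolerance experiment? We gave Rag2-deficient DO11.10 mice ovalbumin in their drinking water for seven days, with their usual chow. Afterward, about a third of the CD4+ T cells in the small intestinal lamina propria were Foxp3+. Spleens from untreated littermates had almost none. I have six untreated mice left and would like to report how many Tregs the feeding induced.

Crediting that whole third to ovalbumin could greatly overstate induction. Untreated mice of this strain can exceed wild-type Foxp3+ percentages in the intestine, despite having essentially no thymic and few splenic Tregs. Labs differ on this, so stain lamina propria from your remaining mice, matched for age and chow, and compare both counts and percentages with the fed group. The background depends partly on food, so every tissue and diet needs its own untreated control. Helios, Neuropilin-1 and DNA demethylation cannot settle origin, because these cells look thymic by all three.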